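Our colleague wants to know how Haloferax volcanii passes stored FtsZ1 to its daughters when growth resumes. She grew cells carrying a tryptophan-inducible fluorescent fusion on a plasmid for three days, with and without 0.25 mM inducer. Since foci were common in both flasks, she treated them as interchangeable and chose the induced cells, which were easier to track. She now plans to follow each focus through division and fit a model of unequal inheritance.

The inheritance model should wait, because the chosen foci may be inclusion bodies. A single aggregate passes to one daughter, which would produce striking asymmetry without revealing how functional FtsZ1 is shared.

Finding foci equally often does not make the flasks interchangeable. Leaky expression during stationary phase yields multiple small spots that disperse on regrowth. Even mild continuous induction tends to yield one persistent focus about ten times brighter. She should establish which kind she is tracking.

1. She should start from tryptophan-free precultures, using a strain with chromosomal or plasmid-borne trpA. Supplementing an auxotroph would already induce the fusion.
2. She should image both stationary cultures with shared settings that accommodate at least a tenfold difference without saturation. A labelled second display, initially capped near a tenth of the induced maximum above background, will help reveal weak spots.
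3. Alongside the fraction of cells with foci, she should record spot count, size and brightness, keeping rings separate. Mean cell intensity minus background belongs on a logarithmic plot with a plasmid-free control.
4. Most importantly, she should dilute both cultures, maintaining their tryptophan levels, and inspect them at 0, 6, 12 and 18 hours. Uninduced spots should yield to rings around 6 hours and be gone around 12. Bright, solitary survivors should be treated as probable aggregates.
5. If she needs more signal, she should induce at dilution, titrating between 0 and 0.25 mM, and reduce the dose or duration if persistent foci appear. Uninduced cells regrown for 12 to 18 hours provide the low baseline.

She can then model how total fluorescence divides between daughters in cells that form rings, remembering that even the dim spots reflect plasmid leakage and do not prove natural storage. The timings and ratio have thin support, and aggregation lacks biochemical confirmation, so her own time course should guide the choice.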